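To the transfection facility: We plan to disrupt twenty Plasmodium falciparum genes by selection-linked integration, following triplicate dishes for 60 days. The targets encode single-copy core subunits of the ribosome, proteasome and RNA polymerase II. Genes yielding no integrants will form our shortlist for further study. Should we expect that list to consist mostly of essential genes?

Reply: Stopping too early is the usual worry, but 60 days gives integrants ample time to emerge.

You are, however, reading biology from an attempt that fails. Any procedure sometimes fails for technical reasons, and when the property sought is rare, those failures can outnumber the real cases. This method misses roughly one dispensable gene in six, on limited evidence. In a redundant enzyme family, most resistant genes can therefore be dispensable, which is why failure alone leaves a gene undetermined.

That swamping needs plenty of dispensable targets, and yours encode machinery that every eukaryotic cell requires, without spare copies. Even if four were dispensable, they would contribute about one misleading failure beside sixteen real ones.

So yes, expect most targets to yield no integrants, and most of those to be essential. Send the twenty constructs, and we will run the selections as planned and return the resistant genes as your shortlist.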